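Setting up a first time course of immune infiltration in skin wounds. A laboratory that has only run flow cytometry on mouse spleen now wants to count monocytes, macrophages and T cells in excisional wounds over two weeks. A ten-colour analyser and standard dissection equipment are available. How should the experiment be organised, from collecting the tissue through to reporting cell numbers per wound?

Use separate mice at days 1, 3, 7, 10 and 14, plus unwounded controls, with five or six per point. Practise on a few wounds first, because digestion is the main difference from spleen.

1. Make two 6 mm dorsal wounds in sex-matched mice aged seven to eight weeks, when hair follicles are resting. Stagger wounding so that time points share harvest days.
2. Collect each wound with a 10 mm punch, including the whole bed.
3. Mince finely and shake in 2 ml RPMI with 0.25 mg/ml Liberase TL and 0.1 mg/ml DNase I for 60 to 90 minutes at 37°C. Collagenase IV at 2 mg/ml is a cheaper alternative. Avoid dispase, which strips CD4 and CD8.
4. Quench with cold buffer containing serum and EDTA, filter at 70 µm and block Fc receptors.
5. Stain for viability, CD45, CD11b, Ly6G, Siglec-F, CD64, Ly6C, MHCII, CD3 and TCRγδ. Include unstained skin and FMOs, since skin is autofluorescent.
6. Gate live CD45+ singlets and exclude neutrophils and eosinophils. Among CD11b+ cells, separate Ly6C-high monocytes from Ly6C-low CD64+ macrophages. Count CD3-bright epidermal γδ cells separately from other T cells.
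7. Add counting beads just before acquisition. Multiply cell events by beads added over beads acquired, then divide by the fraction of the wound stained.

Report cells per wound, averaging both wounds so that each mouse contributes one value.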